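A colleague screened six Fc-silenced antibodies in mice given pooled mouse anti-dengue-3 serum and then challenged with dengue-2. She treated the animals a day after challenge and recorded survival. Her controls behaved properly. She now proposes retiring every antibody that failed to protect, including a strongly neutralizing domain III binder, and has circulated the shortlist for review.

Retest the panel against human immune sera before retiring anything. Candidates apparently compete with the enhancing antibodies, so those defeated by a mouse repertoire may protect against a human one. Use at least two donors with primary infections other than dengue-2. At each serum's peak enhancing dilution on K562 cells, divide infection with candidate by infection without it. Across epitopes, low ratios indicate protection better than neutralization or avidity does. The evidence is thin, so let survival in mice given those same sera, at piloted doses, decide elimination.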